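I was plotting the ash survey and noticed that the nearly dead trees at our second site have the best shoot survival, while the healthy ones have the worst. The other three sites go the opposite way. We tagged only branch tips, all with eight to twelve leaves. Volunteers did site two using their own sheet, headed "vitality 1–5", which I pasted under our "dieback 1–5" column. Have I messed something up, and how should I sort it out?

You've very probably pasted in a scale that runs backwards, which is easy to fix. If the volunteers used 5 for full vitality and you use 5 for the worst dieback, their healthiest trees now appear nearly dead. Some vitality scales do use low numbers for healthy trees, so confirm before changing anything.

- Ask the volunteers what 1 and 5 meant, or find the key on their sheet. Check a few trees from each extreme against photos.
- If it is reversed, keep their original scores in a separate column and calculate dieback as 6 minus vitality, for site two only. Note the change so that nobody flips it twice, then replot.
- Compare the class definitions, since vitality may include leafiness or growth as well as dead crown. If they don't line up, use three broader classes across all sites and check whether your conclusions hold without site two.

If their scale turns out to match yours, check that the pasted rows line up with the tree IDs and that alive and dead were coded the same way. If nobody can confirm the scale, rescore 15 to 20 trees across the range, leaving site two out of this comparison until then.

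Next time, give everyone the same sheet, with a photo and a percentage of dead crown for each class.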